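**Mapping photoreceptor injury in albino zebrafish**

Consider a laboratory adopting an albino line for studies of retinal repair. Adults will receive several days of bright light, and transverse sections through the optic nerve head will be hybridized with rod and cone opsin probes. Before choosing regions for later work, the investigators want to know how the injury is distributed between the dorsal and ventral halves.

Halves are defined by length: trace the complete retinal arc and bisect it. The nerve is a poor substitute because it lies ventrally. In pigmented adults after brief, diffuse light, counts beside it detect only dorsal rod loss, even though the central rod lesion falls mostly in the ventral half.

Whether albinos under prolonged light share this reversal is not established; splitting the same rod lesion at each landmark shows whether the worse side changes. For the map itself, delimit every subtype separately and record its extent from the midpoint, in each direction, as a percentage of the half arc.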